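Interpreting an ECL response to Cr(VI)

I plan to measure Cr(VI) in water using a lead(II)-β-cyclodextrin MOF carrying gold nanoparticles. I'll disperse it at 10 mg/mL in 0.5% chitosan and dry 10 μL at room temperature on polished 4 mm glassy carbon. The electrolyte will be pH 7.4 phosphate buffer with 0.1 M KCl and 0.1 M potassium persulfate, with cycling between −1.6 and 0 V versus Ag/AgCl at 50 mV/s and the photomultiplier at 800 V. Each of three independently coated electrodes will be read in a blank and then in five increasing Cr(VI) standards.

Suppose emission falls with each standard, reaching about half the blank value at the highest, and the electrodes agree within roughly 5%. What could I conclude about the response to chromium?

If the chromium interpretation proved wrong despite a good blank and three agreeing electrodes, the unseen step would be the order of measurement. Concentration rises together with scan number, so a film that faded reproducibly would resemble one being quenched. The initial blank cannot reveal that.

To explain the whole result, emission would have to fall by roughly 13% at each of the five steps. A cycle takes 64 seconds, so a few cycles per reading amount to only about 20 minutes of scanning. Chitosan is insoluble at pH 7.4 and should hold the film for that long. Flaking or damage from hydrogen bubbles would also tend to be erratic, which fits poorly with three separate coatings agreeing within 5%.

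Chemical change could be more reproducible, since lead(II) can be reduced within this potential range and can react with phosphate. However, the framework is a poorly conducting solid, and changes at its accessible surface would probably be greatest in the first cycles. Fading fast enough to halve the signal should also show as shrinking successive peaks while the blank is being read. Some drift is plausible, but it is a less likely explanation for the whole decline than chromate, which can accept electrons from the reduced emitter or quench its excited state. Steady peaks within each solution, with steps between solutions, would distinguish the two.

The likeliest conclusion is therefore that Cr(VI) quenches the emission in a concentration-dependent way, by about half at the highest standard, with good reproducibility between coatings. Cycling to a steady blank first, and taking one electrode through six blank readings, would quantify any drift before the slope is used for calibration. The result establishes neither the quenching mechanism nor selectivity and accuracy in real water.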